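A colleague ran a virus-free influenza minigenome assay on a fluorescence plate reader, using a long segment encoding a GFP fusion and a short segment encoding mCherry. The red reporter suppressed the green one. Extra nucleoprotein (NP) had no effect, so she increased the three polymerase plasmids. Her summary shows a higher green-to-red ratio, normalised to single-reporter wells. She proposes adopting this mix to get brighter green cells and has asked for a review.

The summary does not establish that the cells are any greener. A normalised ratio contains four readings, and it can rise because green alone has fallen. Increasing polymerase without NP can lower expression, especially from a long segment, while apparently easing competition. She should first retrieve the raw green values from the two-colour wells and compare them with baseline.

Her NP test also leaves a gap. It showed that NP was sufficient at the original polymerase dose, but says nothing about the higher dose. The experiment should be completed as follows.

1. Compare the original mix, extra NP, extra polymerase and a proportional increase in all four plasmids. The last is the best candidate. Equalise total DNA with empty vector.
2. Give every mix green-only, red-only and two-colour wells, in replicate. Keep reader settings fixed and subtract autofluorescence.
3. Divide each signal by the corresponding signal under the original mix to obtain the change in output.
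4. Within each mix, calculate R = (green together / red together) / (green alone / red alone). A value below one means that red is favoured.
5. Wherever R increases, inspect its four components. Accept a mix as a rescue only if green itself increases in the two-colour wells.
6. Base expected brightness on replicated pilots at these doses. A fold change in R cannot be converted into fluorescence.

She should keep faint polymerase-only wells in the analysis, although R is unreliable if green approaches autofluorescence. Technical success should be judged from parallel baseline wells, agreement among replicates and ideally a third colour expressed from an ordinary cellular promoter. The mCherry segment is a competitor and cannot fill that role.

A greater need for NP on long templates is a plausible but unproven explanation. The pattern comes from luciferase reporters in one system, so her pilot must establish whether these constructs follow it.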